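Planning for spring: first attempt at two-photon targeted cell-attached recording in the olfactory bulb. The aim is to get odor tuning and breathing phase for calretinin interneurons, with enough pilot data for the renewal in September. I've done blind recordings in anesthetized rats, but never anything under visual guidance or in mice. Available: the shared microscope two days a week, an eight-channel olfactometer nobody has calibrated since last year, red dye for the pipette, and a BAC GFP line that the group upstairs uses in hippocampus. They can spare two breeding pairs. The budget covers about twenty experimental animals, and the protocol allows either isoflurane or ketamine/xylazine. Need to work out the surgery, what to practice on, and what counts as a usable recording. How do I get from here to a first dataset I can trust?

I'll first stain one bulb for calretinin and check live GFP brightness, since hippocampal BAC expression may not transfer. Sparse or oddly placed green cells could be a different cell type, so I'll count the overlap in both directions. If it passes, I'll breed immediately. Otherwise, I'll get Calb2-Cre with a green reporter.

Meanwhile, I'll calibrate the olfactometer with a photoionization detector and practice on five surplus mice. I'll use ketamine/xylazine (isoflurane for longer sessions), 37°C warming, a headplate, a breathing sensor and a 1 to 1.5 mm craniotomy under agarose. Pipettes will be 7 to 9 MΩ with 50 µM dye.

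Usable means a confirmed green soma, stable spikes, clean respiration and five trials per odor plus blanks. Calretinin periglomerular cells may barely fire, so I'll count silent cells and verify them by breaking in. I'm aiming for ten cells by July, with calcium imaging as my fallback.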